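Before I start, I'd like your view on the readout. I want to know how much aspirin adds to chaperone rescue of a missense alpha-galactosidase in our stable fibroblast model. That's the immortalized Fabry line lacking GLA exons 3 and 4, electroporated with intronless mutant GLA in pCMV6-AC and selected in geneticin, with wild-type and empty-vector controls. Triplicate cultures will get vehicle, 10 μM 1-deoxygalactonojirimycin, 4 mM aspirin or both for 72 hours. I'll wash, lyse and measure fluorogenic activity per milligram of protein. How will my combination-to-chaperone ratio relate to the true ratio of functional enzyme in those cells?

The fluorogenic assay counts active enzyme when substrate is in excess, and the deletion means essentially all the alpha-galactosidase A comes from your plasmid. Could strong plasmid expression distort things? It might alter folding load and how well the response carries over to patients, but all four arms share the construct, and you're asking about these cells, where any extra active enzyme is real. The chaperone is also an inhibitor, though washing and dilution leave little, and both compared arms get the same dose. So, with empty-vector background subtracted and readings in the linear range, your ratio should closely track the true ratio of functional enzyme per milligram of protein.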